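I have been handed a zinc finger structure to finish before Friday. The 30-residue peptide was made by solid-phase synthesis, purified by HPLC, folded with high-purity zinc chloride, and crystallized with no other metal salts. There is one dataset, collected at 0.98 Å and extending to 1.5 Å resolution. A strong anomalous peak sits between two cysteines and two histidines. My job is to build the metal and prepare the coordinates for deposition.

I will build the site as zinc and refine it against the data I have. That choice rests on where the metal could have come from.

The added metal becomes a doubtful guide when a protein has been made in cells. An enzyme that accepts several divalent ions can pick up manganese in E. coli, keep it through EDTA treatment, and still give an anomalous peak near 1 Å. For such a sample I would want a fluorescence spectrum and data on either side of the zinc edge. This peptide came off a synthesizer, so it never had a host to borrow from, and zinc is the only metal it was offered. I have no reason to request more beamtime.

I will use zinc scattering factors for 0.98 Å and expect roughly tetrahedral coordination, with Zn–S near 2.3 Å and Zn–N near 2.0 Å. Then I will check that the metal's B-factor resembles those of its ligands and that the difference map is flat. After routine validation, the coordinates can go in.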